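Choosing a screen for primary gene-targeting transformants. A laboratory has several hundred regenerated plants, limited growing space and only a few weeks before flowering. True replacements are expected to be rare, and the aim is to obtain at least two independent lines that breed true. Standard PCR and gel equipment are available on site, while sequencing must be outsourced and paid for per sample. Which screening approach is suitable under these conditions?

Use junction PCR on site as the first screen, test positives at the second junction and across the locus, and pay to sequence only the best few. Each junction assay should pair a primer in the introduced sequence with one in the genome beyond the homology arm. Check that the genomic primer binds nowhere in the construct, such as a shared promoter, or recombined donor integrated elsewhere can give a convincing junction.

In the first week, combine punches from two young leaves per plant, make quick DNA preps, and screen one junction in pools of about eight. For 400 plants, that is 50 reactions plus controls. Check first that a synthetic junction template is detectable at realistic copy number in plant DNA, and use smaller pools if the signal is weak. Include water, wild type mixed with donor plasmid, and an endogenous gene control.

In the second week, test the individuals from positive pools at both junctions, using fresh samples from separate branches. Consistent positives are likeliest to transmit, whereas patchy signals suggest chimerism. Add a PCR across the whole locus with both primers outside the arms, remembering that a shorter wild-type allele can outcompete the replacement. If you used a nuclease whose site the replacement destroys, digest this product with it, alongside wild type that cuts completely. Rank fully resistant plants with any junction, even an oversized one, above half-cut plants, since losing both sites probably marks strong, early cutting. This ranking is tentative, and indels also resist cutting, so progeny must confirm it. Sequence the best five to ten candidates, and discard negatives to free space.

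Keep four to six independent events if available, from different explants or calli, because some will not transmit. Self them even if sequencing is still pending, and hold other plants with one junction as reserves. Genotype about 24 progeny each, sequence the whole locus in homozygotes, check for stray donor and nuclease sequences, and confirm that the next generation does not segregate.

If the replacement changes only a few bases, use allele-specific PCR or a diagnostic restriction digest, again with a primer outside the arms. Barcoded amplicon sequencing is better when neither assay is possible, or when you need the edited fraction in each plant, provided results can arrive before flowering. If the replacement gives a visible or selectable phenotype, use that first to reduce the numbers.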